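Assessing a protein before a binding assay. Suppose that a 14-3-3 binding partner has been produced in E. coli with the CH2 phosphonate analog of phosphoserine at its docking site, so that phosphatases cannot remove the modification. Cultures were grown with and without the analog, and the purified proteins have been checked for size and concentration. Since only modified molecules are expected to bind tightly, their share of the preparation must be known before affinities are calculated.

Keep the electrophoresis short: use a Phos-tag gel, and stop while the serine and phosphoserine forms still travel together. The phosphonate has a higher second pKa than phosphate, which tempts one to predict weak binding, an intermediate band and a need for extra running time. In practice, the analog form can be much the slowest of the three. By the time the other two separate, its band may be so diffuse that a good preparation looks poor.

First, prepare serine, phosphoserine and analog standards of the same protein in E. coli. Load them beside the preparations made with and without analog. Begin with an 8% gel at 25 mA for about 100–120 minutes, and adopt the shortest run that leaves the analog standard compact and well separated. The first remedy for smearing is less time. If serine must be distinguished from phosphoserine, give that job to a second, longer gel.

Next, blot the entire resolving gel. Identify the high band that aligns with the analog standard and is absent from the unsupplemented culture. From the band intensities, the incorporated fraction is upper / (upper + lower). Repeat across analog concentrations, expecting some lower band to persist. Yield cannot replace this measurement, because full-length protein may be just as plentiful without analog.

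Finally, verify the assignment. The two bands should merge on ordinary SDS-PAGE. Confirm the residue by tandem mass spectrometry, searching for the analog, phosphoserine, serine from dephosphorylation, and glutamine from near-cognate amber readthrough. If the protein has native phosphorylation sites, include wild-type protein from the same host, since it may give several bands itself.

This migration order has a narrow evidence base, and neither its mechanism nor a general shift ratio is known. Let the standards establish the spacing for each protein and gel chemistry, and do not extend the rule to other phosphonates.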